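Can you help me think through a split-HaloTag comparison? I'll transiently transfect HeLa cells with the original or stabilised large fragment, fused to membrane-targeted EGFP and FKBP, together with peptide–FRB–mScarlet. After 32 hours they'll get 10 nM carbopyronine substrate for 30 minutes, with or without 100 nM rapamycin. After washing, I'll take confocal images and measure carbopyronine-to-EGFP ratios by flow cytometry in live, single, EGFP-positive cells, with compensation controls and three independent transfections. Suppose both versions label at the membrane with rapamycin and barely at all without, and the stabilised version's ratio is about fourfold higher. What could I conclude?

Rapamycin joins FKBP to FRB, bringing the peptide to the large fragment and restoring HaloTag's covalent labelling. Because EGFP is on the same chain as that fragment, it reports how much each cell contains. Stabilisation might raise expression, but that would raise EGFP too, so your ratio already accounts for it. The peptide construct is the same in both groups.

You could conclude that the stabilised version gives about fourfold more labelling per unit of fusion protein under your 10 nM, 30-minute conditions, while remaining rapamycin-dependent and correctly localised. Whether through better folding or faster reaction, it is the more effective reporter of this interaction in HeLa cells.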